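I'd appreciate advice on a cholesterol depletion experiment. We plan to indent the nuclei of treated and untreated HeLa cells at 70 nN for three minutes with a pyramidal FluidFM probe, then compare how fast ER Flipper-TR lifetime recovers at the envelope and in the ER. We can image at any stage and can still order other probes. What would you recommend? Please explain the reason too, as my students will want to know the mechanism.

I recommend sharpened cylinders. When a pyramid withdraws under these conditions, lifetime rises beyond its indentation value at the envelope, ER and contact site, so your recovery curve would start by going up. With cylinders it stays level or falls slightly.

The rise is established, but its mechanism isn't. Pulling out a pyramid may stress the cell a second time. Delayed changes in lipid packing fit less well, because contact-site lifetime stays flat through minutes of holding and rises only after retraction. Tell your students that renewed stress is a possibility only.

Check both treatment groups with a fixed hold and retraction speed. Image before contact, through the hold, directly after withdrawal and later. Take the long component of a two-exponential reconvolution, fixing the short one within each image. Per cell and region, subtract the final in-contact value from the first after withdrawal. Never fit an increase beyond the hold's trend and noise as relaxation.

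Cylinders deform nuclei more and puncture at lower force, so don't assume intact membranes. Accept that cost and order a 1 µm aperture with a 50° bevel.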